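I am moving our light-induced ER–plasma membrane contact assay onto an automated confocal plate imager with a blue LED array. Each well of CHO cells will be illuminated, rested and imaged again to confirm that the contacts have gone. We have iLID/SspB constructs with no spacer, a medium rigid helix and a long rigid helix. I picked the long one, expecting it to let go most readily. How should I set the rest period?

The usual reasoning says that longer tethers dilute the partners and release sooner, but it predicts the reverse of what happens. Long rigid spacers give faster-forming, larger contacts that disperse more slowly and stall further above baseline. For a quick reset, choose your spacerless construct.

Time it in pilot wells at your working expression and LED intensity, imaging with non-activating light. Fit contact area to A(t) = P + (A_peak − P)exp(−k_off·t), letting the plateau P float. Rest for about five half-times (each ln2/k_off), probably around half an hour, and verify that area has regained its starting value.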